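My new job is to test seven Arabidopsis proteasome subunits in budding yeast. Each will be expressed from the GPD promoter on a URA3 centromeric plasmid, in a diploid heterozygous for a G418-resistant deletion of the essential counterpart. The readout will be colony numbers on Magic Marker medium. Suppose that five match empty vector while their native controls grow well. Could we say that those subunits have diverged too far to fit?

That argument treats "no more than the blank" as "nothing". When a blank gives some signal of its own, modest activity can vanish into it, and a graded property starts to look all-or-none. A plant subunit that fits awkwardly might give a few slow colonies among those that escape selection anyway. I'd then be explaining an incompatibility that doesn't exist. Healthy native controls wouldn't protect me, since they demonstrate only that strong rescue shows up.

On limited evidence, these plates can miss about one real complementation in three. Background probably obscures the partial ones, but yeast's own genes can be missed as well. Not every lab sees this, so I should test it with our strains.

All five would need tetrad dissection, with both controls, before any verdict. I'll use nonselective medium, wait a week, and go on from twenty tetrads until I have about fifteen plasmid-bearing wild-type spores. I won't insist on four survivors, because the plasmid misses some spores. A third or undersized colony is rescued if it grows on G418 and without uracil, but not on 5-FOA. If those recur, the gene complements, and partially so if they're consistently smaller than with the native gene. If none appears and both controls behave, I'll report "does not complement", leaving expression, localization and codon usage open as explanations.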